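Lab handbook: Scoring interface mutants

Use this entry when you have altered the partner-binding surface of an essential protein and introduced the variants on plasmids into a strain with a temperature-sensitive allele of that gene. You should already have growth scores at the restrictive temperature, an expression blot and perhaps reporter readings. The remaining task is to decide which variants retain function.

1. Remove the resident protein by doxycycline repression of its chromosomal gene, or shuffle plasmids in a deletion strain. This step matters most. Heat can leave an inactive protein that keeps the partner from weak binders, exaggerating their defects at that temperature despite equal expression.
2. Confirm removal with a blot that separates resident from plasmid product, because repression can be incomplete.
3. Retest identical constructs, including those that grew well. In proteins that form dimers or larger assemblies with themselves, resident subunits can mask faults.
4. Include a partly defective, normally binding mutant if available. It should score similarly in both hosts, showing that they are comparable.
5. Test both hosts at the restrictive temperature. Otherwise, a heat-sensitive mutant could seem to have been relieved of competition.
6. Repeat reporter assays after removal, since they share the bias in growth.
7. Assign persistent defects to the mutant. If only weak binders recover, re-express the temperature-sensitive protein to test for competition.

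Experience varies among labs, so let the host comparison decide for your protein. A resident that is degraded or stops binding after the shift will not compete.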